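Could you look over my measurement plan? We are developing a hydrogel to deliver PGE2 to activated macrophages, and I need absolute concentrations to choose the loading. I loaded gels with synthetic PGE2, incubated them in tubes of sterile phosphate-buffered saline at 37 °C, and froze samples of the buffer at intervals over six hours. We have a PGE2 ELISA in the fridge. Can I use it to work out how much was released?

Yes, the ELISA suits this job. These kits can overestimate PGE2 in medium from activated macrophages, probably because the cells release related cyclooxygenase products that bind the antibody. Your samples came from synthetic PGE2 in plain buffer, with no cells to make those products.

1. Prepare standards in the same buffer as the diluted samples, provided the kit allows it.
2. Run each sample in duplicate at two dilutions within the working range.
3. Include buffer from an unloaded gel, with and without a known PGE2 spike, to check for interference from the gel.
4. Fit a four-parameter logistic curve, interpolate, and multiply by the dilution factor.
5. Multiply concentration by buffer volume to get the mass released, adding back whatever earlier sampling removed. For molar concentrations, 1 ng/mL is 2.84 nM.

Choose your loading from those values. If you later sample macrophage cultures, compare a few aliquots with isotope-dilution mass spectrometry, since reports of overestimation there are mixed. This release curve does not need that comparison.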